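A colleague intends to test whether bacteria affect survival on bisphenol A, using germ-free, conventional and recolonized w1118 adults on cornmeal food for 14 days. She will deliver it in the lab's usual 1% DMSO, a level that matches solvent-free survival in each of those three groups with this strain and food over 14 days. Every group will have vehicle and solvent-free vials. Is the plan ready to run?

Yes. The solvent becomes a concern when a level accepted for conventional flies is transferred unchecked to other microbial conditions. For example, young conventional Oregon-R adults tolerate 2.5% DMSO in sucrose, whereas germ-free ones die in significant numbers, which can pass for microbial protection against a test compound. A lab lacking tolerance information should design around 0.25% and check each condition first.

Her plan already has that information. The 1% level matches solvent-free survival in all three groups, including the recolonized flies, with the strain, diet and duration she will use. Lowering it would demand stocks four times as concentrated without solving any problem, and another pilot would repeat what she knows.

She should make a 100× stock for each dose and use 1 mL per 100 mL of food, with the same volume of plain DMSO for vehicle vials. She should keep the planned solvent-free vials and judge bisphenol A against the vehicle control of the same microbial group. The experiment can go ahead at 1%.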